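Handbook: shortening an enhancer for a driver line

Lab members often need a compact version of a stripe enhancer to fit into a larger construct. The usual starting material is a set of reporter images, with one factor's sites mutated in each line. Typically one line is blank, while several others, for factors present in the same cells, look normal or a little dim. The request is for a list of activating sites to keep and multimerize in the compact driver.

A list based on lost signal could fill your driver with repressor sites. The essential sites may only block a repressor, whose own sites then look inert or mildly activating.

1. Combine the blanking mutation with each mild one, because singles cannot expose this.
2. Stain wild type, singles and doubles together against a co-stained reference, so levels are comparable.
3. Subtract the blank single from each double. Clear rescue marks the mild sites as repressive, so do not multimerize them. Without rescue, activation remains plausible.
4. Test the shortened driver, because effects can vary between fragments.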